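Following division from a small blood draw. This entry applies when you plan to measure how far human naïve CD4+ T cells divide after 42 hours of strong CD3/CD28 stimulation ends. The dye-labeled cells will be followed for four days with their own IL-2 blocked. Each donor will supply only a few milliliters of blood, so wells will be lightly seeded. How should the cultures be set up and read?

1. Remove the stimulus and wash twice to limit carryover.
2. Replate with 5 µg/mL MQ1-17H12 (anti-IL-2), 1 µg/mL basiliximab, and 31.6 U/mL IL-2. Blockade alone costs scarce cells, and this addition improves survival without detectably extending division.
3. Include blockers-only and plain-medium wells for comparison.
4. Count live cells daily with counting beads. Divide generation i's count by 2^i to correct for doubling, giving C_i.
5. Confirm that late ΣC_i exceeds the blockers-only value while mean division number, Σ(i × C_i)/ΣC_i, matches. If division rises, try less IL-2 first. Otherwise, use the supplemented wells for late estimates.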